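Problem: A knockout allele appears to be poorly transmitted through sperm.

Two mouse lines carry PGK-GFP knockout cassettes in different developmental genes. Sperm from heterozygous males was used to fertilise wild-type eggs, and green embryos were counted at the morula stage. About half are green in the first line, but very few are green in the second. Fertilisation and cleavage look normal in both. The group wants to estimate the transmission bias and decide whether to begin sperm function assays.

A hasty estimate would count every dark morula as a noncarrier and could report a sperm defect that does not exist. The first line cannot validate detection in the second, because a PGK cassette can become visible when its particular host gene turns on strongly. Onset falls around the 8-cell stage at Pou5f1 but in blastocysts at Sox2, a gap of a day or more.

1. Look up when the embryo starts transcribing each targeted gene strongly, leaving aside maternal transcripts and trace signal. Use that as the line's provisional reporter onset. If the second gene rises in blastocysts, the morula counts cannot establish its transmission rate.

2. Write the green fraction as p = t × d, where t is transmission probability and d is the proportion of carriers detected. Before onset, d is near zero, so normal transmission of 0.5 yields almost no green embryos. Around onset, expect dim carriers.

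3. Measure d for each line. Image embryos in individual drops alongside noncarriers through about day 4.5, then genotype them all. At each stage, divide the number of green carriers by the number of PCR-confirmed carriers.

4. Repeat the count at the earliest stage that gives clean separation, and estimate t = p / d. Avoid this correction when d is near zero, because small errors then dominate the result.

5. Compare t with 0.5, allowing for sampling error. If positives remain scarce, genotype the dark pool. Immunostain both pools for the target protein as a supporting check, remembering that these carriers retain a wild-type allele. Pursue sperm assays only if the genotypes also show a shortage of carriers.

Host timing is a starting prediction based on qualitative evidence from two loci. Cassette design and fluorophore maturation may contribute too, so let the genotypes settle the question.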